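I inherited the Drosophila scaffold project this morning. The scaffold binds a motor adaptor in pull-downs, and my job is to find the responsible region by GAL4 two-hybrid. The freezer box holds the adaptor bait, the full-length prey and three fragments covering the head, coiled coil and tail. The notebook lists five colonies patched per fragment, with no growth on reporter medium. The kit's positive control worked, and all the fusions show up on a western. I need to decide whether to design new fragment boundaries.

Before I order primers, I should ask what five blank patches can exclude. A real interaction may switch on the reporters in only about 5–20% of co-transformants. The chance of missing it with n colonies is (1 − p)^n, where p is the responding fraction. At 5%, five colonies would all fail about three times in four. Neither the western nor the kit control would warn me, so all three fragments are still candidates.

What I need is the fraction of individual colonies that respond. Mixing colonies would erase that number and could turn a real positive into doubtful growth.

I will start with 100 colonies of the full-length pair, picked from plates lacking tryptophan and leucine. Its fraction will guide the fragment tests through n ≥ ln(0.05)/ln(1 − p), which gives a 95% chance of seeing at least one responder. That is 59 colonies at 5%, but I will use 100 for any fragment I intend to set aside.

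Each colony gets two light patches on grids. One plate selects only for the plasmids, and the other also lacks histidine and adenine and contains X-α-Gal. Both empty-vector controls get the same numbers and handling, because I cannot interpret rare positives without a background rate.

I will read everything on day four, record blue, growing patches over viable colonies, and compare each pair with its controls by Fisher's exact test. Borderline counts mean picking more. An excess that returns in a fresh transformation counts as an interaction, even if most patches are blank. Zero in 100 goes down as "not detected", with a 95% upper bound near 3%.

Nobody knows how common this behavior is, so the parent pair is my check on whether it applies here. I will confirm infrequent positives by pull-down and avoid reading the fractions as affinities. New boundaries can wait.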